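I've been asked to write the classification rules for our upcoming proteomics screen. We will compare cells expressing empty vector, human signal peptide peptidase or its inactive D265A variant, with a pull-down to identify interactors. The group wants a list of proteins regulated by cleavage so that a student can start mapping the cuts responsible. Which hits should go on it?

My only inactive construct lacks a catalytic aspartate, so a difference from wild type earns the description "requires D265." In SPPL2c, losing either aspartate weakens Frey binding and abolishes the rise in Frey, yet an inactive PAL-motif mutant still produces that rise. I can't assume SPP does the same, but I wouldn't stake a student's project on its being different. Whether Frey loses shelter in the active site or the mutant enzyme changes shape, I'd need the same extra construct.

Interactors that rise only with wild type get retested first. I'll make an SPP PAL mutant, keeping both aspartates, and verify that it cannot cut a known substrate. Then I'll blot the candidates in replicate with vector, wild type, D265A and PAL at similar protease levels.

Anything that responds to either inactive enzyme goes under "cleavage not required." Anything that responds to neither needs co-immunoprecipitation, and stays unassigned if binding is weakened. I'll send the student the hits whose response disappears with both mutants while binding survives.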